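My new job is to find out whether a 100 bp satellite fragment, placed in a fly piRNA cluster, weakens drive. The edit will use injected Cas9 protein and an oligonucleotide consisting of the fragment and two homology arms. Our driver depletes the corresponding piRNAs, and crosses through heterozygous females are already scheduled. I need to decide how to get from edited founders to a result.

Unequal survival could imitate a change in drive, but the female crosses will let me correct for it. Am I putting anything else into the cluster that could change how it works? A selection marker's strong promoter can leave an insert overexpressed yet ineffective, perhaps by misrouting transcripts, and I'd have to excise it before believing a null. But that requires an added promoter, and my oligo delivers only the fragment. There is nothing to excise.

I'll identify edits by PCR, sequence the junctions, and use those lines directly. I'll confirm increased small RNAs in testes of the assayed genotype, then compare at least ten edited males with ten matched parental males. If viability-corrected transmission is unchanged, I can report a negative for this dose and this driver.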